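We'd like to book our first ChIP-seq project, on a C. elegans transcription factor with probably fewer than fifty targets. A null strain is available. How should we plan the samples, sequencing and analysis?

I'd plan three biological replicates each of wild type and the null, immunoprecipitated side by side with the same antibody, plus a pooled input per strain, making eight libraries. The null is your key control, because with so few targets, artefacts could easily outnumber real sites.

- Harvest synchronised worms when the factor is most abundant, matching strains by stage. Start with roughly 100,000 to 200,000 older larvae per replicate, or more for young larvae or a factor confined to a few cells.

- Fix in 2% formaldehyde for 20 to 30 minutes, shear to 200 to 500 bp, and use 2 to 5 micrograms of antibody with 1 to 2 mg of extract protein.

- Sequence about 20 million read pairs per library. Give the null equal depth, since peak callers commonly scale down to the smaller sample. If a ChIP ends up ten or more times deeper than its null, that scaling may lose sites, so check whether random subsets near the null's depth give more peaks.

- Align to ce11 with Bowtie2 and run MACS3 against the null with `-f BAMPE -g ce -q 0.05`. Keep peaks present in at least two replicates, remove blacklisted regions, and flag promiscuously bound HOT regions.

- Look for a shared motif, and add RNA-seq of both strains to identify functional targets.

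Without a good antibody, tag the endogenous gene with GFP or 3xFLAG and use untagged worms as the control.

Before booking, run a pilot ChIP-qPCR on a likely target if you have one, aiming for at least fivefold enrichment over the null.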